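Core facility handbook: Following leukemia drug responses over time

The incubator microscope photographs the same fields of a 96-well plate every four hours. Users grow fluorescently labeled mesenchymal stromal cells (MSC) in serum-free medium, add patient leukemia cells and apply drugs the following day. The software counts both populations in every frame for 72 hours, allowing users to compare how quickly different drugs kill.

1. Rinse separate dishes of 70% confluent MSC with PBS, then give them serum-free assay medium for three days. This conditioned medium reduces the stromal detachment that leukemia cells can cause in fresh medium. Detachment creates unsegmentable clumps, so falling counts can masquerade as killing.
2. The day before thawing, plate washed MSC in 100 µL of fresh assay medium, which avoids a later exchange.
3. At thawing, centrifuge the conditioned medium to clear floating MSC, and suspend the leukemia cells directly in the undiluted supernatant.
4. Gently add 50 µL to the existing 100 µL to reach one third conditioned medium. These volumes are an untested adaptation, so titrate cell numbers for a continuous layer and distinct nuclei.
5. Review coculture frames for holes before dosing and through readout, since stroma-only wells will not reveal the problem. Repeat badly detached runs.
6. During setup, compare both media on several samples, because evidence covers only one MSC line. Intact cultures should give similar final responses, although conditioned medium may slightly lower first-day viability.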